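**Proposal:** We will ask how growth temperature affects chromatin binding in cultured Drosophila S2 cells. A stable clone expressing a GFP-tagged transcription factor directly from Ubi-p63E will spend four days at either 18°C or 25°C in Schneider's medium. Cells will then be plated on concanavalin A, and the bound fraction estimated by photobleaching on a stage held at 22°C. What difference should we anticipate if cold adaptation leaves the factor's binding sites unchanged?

**Review:** The treatment here reaches the system that supplies the probe, as well as the process being probed. Even a promoter described as constitutive gives no guarantee of a constant supply. Whenever a treatment changes how much probe is present, a concentration-sensitive readout can move although the biology of interest has stayed still.

Bound fraction is such a readout. If the cool cultures accumulate extra factor and its sites approach saturation, the surplus will diffuse freely. The bound fraction would fall, and you might conclude that cold adaptation closes chromatin. I therefore wouldn't promise identical curves even with unchanged sites.

I suspect a surplus because of a finding in whole flies. Whereas GAL4/UAS output generally drops on cooling, females making MSL1 and MSL2 from Ubi-p63E at 86Fb contain more of each at 18°C than at 25°C. That rests on one genotype and has no known mechanism, so it may not carry over to your clone.

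Please add an immunoblot of independent cultures after the four-day treatment, with a twofold dilution series. Divide the loading-corrected signal at 18°C by that at 25°C to obtain R. A confidence interval for log R wholly above zero would support an increase. In that event, compare recovery between cells matched for nuclear GFP brightness before attributing anything to chromatin.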